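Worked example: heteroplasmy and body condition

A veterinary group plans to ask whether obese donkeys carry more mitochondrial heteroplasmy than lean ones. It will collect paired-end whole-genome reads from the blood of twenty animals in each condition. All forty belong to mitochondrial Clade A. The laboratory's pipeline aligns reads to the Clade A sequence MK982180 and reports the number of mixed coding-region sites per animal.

A single reference distorts donkey heteroplasmy counts when some animals come from the clade it does not represent. The same reads give far more mixed sites against the other clade's reference than against their own, so groups that differ in maternal ancestry appear to differ in heteroplasmy. Here the forty animals and the reference all belong to Clade A. That mismatch is absent, and the ordinary pipeline is appropriate.

1. Align each animal's reads to MK982180 with BWA-MEM. Use the same settings for obese and lean animals so that their counts are comparable.

2. Remove duplicates and quality-failed reads. Duplicates repeat the evidence from a single molecule and would give it too much weight.

3. Retain properly paired primary alignments with mapping quality above 30. These are the reads that the aligner has placed with confidence.

4. Use ANGSD to count bases and build a consensus for each animal, with minimum base quality 20 and minimum depth 5. Record positions below that depth as missing.

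5. At each coding-region position, divide the number of reads supporting the second most common base by the total number passing the filters. Score the position as mixed when this fraction is at least 0.15. At a depth of 400, for example, the second base needs 60 reads.

6. Total the mixed and missing positions for each donkey. For routine consensus quality control, a workable rule is to exclude sequences above the boxplot upper whisker for either total. One set of limits serves, since there is only one lineage.

7. Compare the mixed-site counts between the body-condition groups, treating each animal as one observation. A rank-sum test that allows for ties is a reasonable choice.

The group should run its pipeline as planned and base the comparison of obese and lean donkeys on the MK982180 counts.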